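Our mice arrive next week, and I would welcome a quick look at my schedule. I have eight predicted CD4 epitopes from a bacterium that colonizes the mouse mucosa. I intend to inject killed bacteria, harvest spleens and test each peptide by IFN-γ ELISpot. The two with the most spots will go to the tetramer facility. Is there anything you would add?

Swap what you inject and what you plate. Bacterial priming can leave too few cells per epitope to detect, even for one that would make a working tetramer.

Give each group one peptide in adjuvant, and give controls adjuvant only. Twelve days later, culture purified CD4 cells and irradiated naive splenocytes in separate peptide, killed-bacteria and no-antigen wells. Subtract no-antigen spots, then advance candidates exceeding controls with both antigens. Don't rank by peptide spots, because a strong immunogen may never be presented from bacteria. Finally, validate the tetramers in colonized versus sham-treated mice.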